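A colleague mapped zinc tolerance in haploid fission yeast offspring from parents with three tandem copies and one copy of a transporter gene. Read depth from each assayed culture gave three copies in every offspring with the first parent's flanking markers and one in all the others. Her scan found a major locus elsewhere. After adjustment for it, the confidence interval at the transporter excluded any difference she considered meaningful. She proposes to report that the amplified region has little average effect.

Tandem arrays can expand or contract without any change in the markers beside them. When that happens within a cross, markers become a poor guide to dosage and a scan can overlook a real effect. Here, however, copies were counted in every assayed culture, and each count matched the parent that supplied the region. Comparing the two haplotypes is therefore the same as comparing three copies with one. The ordinary scan adequately tests the average effect, and she should report her conclusion as proposed, with the estimate and its confidence interval.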